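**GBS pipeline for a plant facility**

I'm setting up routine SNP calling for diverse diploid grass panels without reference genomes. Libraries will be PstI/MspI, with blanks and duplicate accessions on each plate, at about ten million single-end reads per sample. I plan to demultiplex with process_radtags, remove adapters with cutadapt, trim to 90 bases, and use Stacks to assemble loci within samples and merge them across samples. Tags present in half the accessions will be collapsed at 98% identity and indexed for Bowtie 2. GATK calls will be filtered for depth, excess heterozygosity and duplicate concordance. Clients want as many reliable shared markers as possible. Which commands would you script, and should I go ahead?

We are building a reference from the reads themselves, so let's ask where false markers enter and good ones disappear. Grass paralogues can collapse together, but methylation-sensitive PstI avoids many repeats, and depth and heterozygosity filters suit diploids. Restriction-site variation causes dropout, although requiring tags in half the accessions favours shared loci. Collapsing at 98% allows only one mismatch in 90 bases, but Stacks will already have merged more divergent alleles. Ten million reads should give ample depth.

Which step are we still taking on trust? The presence filter assumes that a tag assembled in many samples is recorded as shared. If the merge fails at that, the loss looks like ordinary restriction-site dropout, and neither blanks nor duplicates expose it. Reasoning shows only that this is unchecked. The rest comes from limited experimental evidence: cstacks, the usual merging command, can lose most shared tags without warning, and adding reads can lower its yield. Nobody has established why, and it does not happen in every dataset, but diverse panels at ten million reads per sample are at risk.

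So we should go ahead, merging with a second round of ustacks. After process_radtags, cutadapt and per-sample ustacks, we write every consensus into one FASTQ with sample-labelled names and constant high quality scores. We cluster this with ustacks -m 1 -M 2 -N 4, using a depth of one because each record is already a locus. We count distinct accessions per cluster, keep those reaching 50%, collapse at 98%, and proceed through Bowtie 2 and GATK as planned. Since versions may differ, we run cstacks alongside once, comparing yields and checking that our reference contains nearly all its shared tags.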